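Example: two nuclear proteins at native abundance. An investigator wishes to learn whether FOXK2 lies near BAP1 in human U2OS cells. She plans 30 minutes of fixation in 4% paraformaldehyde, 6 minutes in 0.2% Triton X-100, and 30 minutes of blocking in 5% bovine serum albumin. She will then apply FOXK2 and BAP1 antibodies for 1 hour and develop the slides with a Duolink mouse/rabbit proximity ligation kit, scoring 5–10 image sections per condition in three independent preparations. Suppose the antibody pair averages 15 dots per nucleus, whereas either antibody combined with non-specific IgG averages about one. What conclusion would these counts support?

A proximity ligation dot forms when mouse and rabbit antibodies bind targets within roughly 40 nm of each other. The fixation and permeabilization described are suitable for nuclear proteins, and the IgG controls show that neither antibody generates much signal with an irrelevant partner.

Those controls do not exclude the FOXK2 antibody recognizing another protein near BAP1. To overturn the reading, however, such cross-reactivity would have to supply most of the 14 excess dots. Nothing here suggests that, and FOXK2 is an established BAP1 partner, making on-target signal the likelier explanation. FOXK2 knockdown would provide confirmation.

Chance encounters between two nuclear proteins could also contribute, since IgG does not mimic a concentrated nuclear antigen. At native abundance there is no overexpression to inflate them, and they chiefly limit claims of selective binding, which go beyond the question of nearness.

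The counts, about 15-fold above background, therefore support the conclusion that some endogenous FOXK2 lies close to BAP1 in U2OS nuclei, consistent with a shared complex. They do not establish direct contact or the fraction of either protein involved, and 15 dots should not be read as only 15 complexes.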